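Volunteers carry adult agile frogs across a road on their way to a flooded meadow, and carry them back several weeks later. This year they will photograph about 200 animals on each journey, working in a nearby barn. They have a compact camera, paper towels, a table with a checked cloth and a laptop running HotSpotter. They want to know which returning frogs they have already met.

Each photograph forms as light strikes a glossy, bumpy animal whose legs can take many positions. HotSpotter extracts features from everything in the selected area, including highlights, shadows and the surface beneath the frog.

**Question 1. Which two changes to tabletop photography matter most?**

The volunteers should immerse the frogs and standardise their leg position. Paper towels reduce wetness, but muscles and skin relief still throw shadows that imitate or mask markings. Under water, these mostly vanish, as does the sheen. Gentle restraint then uncovers the bands that a crouching frog tucks away and stops a swimmer from changing posture.

**Question 2. What happens between bucket and database?**

The frog is first rinsed in its own bath. It goes into an opaque, unpatterned bowl, away from the checked cloth, with clean, amphibian-safe water deep enough to cover it. Specks or bubbles call for fresh water. One volunteer briefly holds it under by the ankles, back upwards, drawing the legs softly behind it. They remain a little flexed and never twisted, with the shin markings clear. Another screens direct light with an umbrella and takes a flashless, whole-animal picture, square to the back, through settled water.

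The best picture receives whichever saved exposure curve suits the frog's current tone. It is rotated to the common orientation, and the full body and legs are selected, with fingertips if necessary. Frail animals can go unheld in the water, provided that ten or more candidates are inspected.

**Question 3. How far down the rankings should they look?**

They should measure this, since experience beyond a single population is lacking. Using verified returners, each with one partner in a season-sized database, they calculate the false rejection rate: true matches ranked worse than k, divided by true pairs queried. Comparing k = 1, 10 and 20 shows where further looking stops helping. Failed searches should be checked for features on shadows or the bowl, and some frogs absent from the database should be included to see whether observers accept wrong matches.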